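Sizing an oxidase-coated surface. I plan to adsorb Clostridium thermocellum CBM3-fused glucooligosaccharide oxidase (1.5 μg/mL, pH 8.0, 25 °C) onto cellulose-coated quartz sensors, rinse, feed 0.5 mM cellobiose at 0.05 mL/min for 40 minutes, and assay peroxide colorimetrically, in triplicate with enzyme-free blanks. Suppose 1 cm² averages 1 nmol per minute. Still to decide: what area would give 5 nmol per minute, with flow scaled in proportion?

Let's start with what goes in and what gets used. At 0.5 mM and 0.05 mL/min, we supply 25 nmol of cellobiose per minute, so making 1 nmol of peroxide per minute consumes 4%. Air-saturated buffer holds roughly 0.25 mM oxygen, supplying about 12 nmol per minute, of which we use about 8%. Neither runs short, and scaling flow with area preserves those fractions.

Next we should ask whether cellobiose could pull the enzyme off the cellulose, leaving us measuring a dissolved enzyme that is washing away. To matter, it would have to displace a substantial share within 40 minutes. But CBM3 binds through a flat face spanning several glucose units on an ordered cellulose surface, and it has very little affinity for a free disaccharide. At 0.5 mM, cellobiose is a poor competitor, and the rinse should already have removed loosely held protein. We can reasonably attribute the activity to bound enzyme.

We also need the larger surface to behave like the small one. If we keep the coating, enzyme solution supplied per unit area and channel height the same, loading and delivery should be comparable. Widening the channel or running sensors in parallel preserves both flow velocity and residence time.

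So we need 5 cm², fed at 0.25 mL/min. That should give about 5 nmol per minute at roughly 20 μM peroxide in the outflow, or about 200 nmol in 10 mL over the same 40 minutes.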